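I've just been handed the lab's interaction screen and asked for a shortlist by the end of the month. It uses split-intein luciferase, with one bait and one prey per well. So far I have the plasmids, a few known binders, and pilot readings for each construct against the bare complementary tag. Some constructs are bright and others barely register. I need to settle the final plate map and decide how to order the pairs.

My instinct is to divide each pair's signal S by the product of its tag-only readings, B × P. But that assumes ten times the product gives ten times the background. If background climbs more slowly, as it can here, I'd just trade a list of bright constructs for a list of dim ones.

So I need to measure that slope, which changes the plate map. I'll add about 80 implausible pairings covering the whole range of B × P, plus spares for checking. They must run alongside the candidates, known binders and fresh tag-only wells.

I'll fit log₁₀ S = α + β·log₁₀(B × P) to those negatives only, since real binders would drag the line upward. Then I'll sort candidates by observed log signal minus the line's prediction, keeping those above the negatives' 95th percentile.

How will I know it worked? The spares should score near zero from dim to bright, and the known binders should stand out at least as well as they do with division. Anything beyond my negatives' range gets a flag, and low scorers remain unresolved.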